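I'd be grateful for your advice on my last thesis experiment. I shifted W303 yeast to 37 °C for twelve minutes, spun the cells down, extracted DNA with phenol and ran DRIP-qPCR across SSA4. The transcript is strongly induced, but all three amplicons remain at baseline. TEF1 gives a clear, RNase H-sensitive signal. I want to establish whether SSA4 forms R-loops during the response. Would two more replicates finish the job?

Your gene had been induced for only twelve minutes, and you extracted it unfixed. Such hybrids can go undetected, probably dissociating during handling while those at TEF1 persist. Replicates would repeat any loss.

Spend the time on R-ChIP. Express FLAG-tagged RNase H1, repeat the shift, and crosslink at 37 °C with 1% formaldehyde for ten minutes before spinning. Pull down FLAG from sonicated lysate and quantify SSA4. Enrichment beyond unshifted cells, shifted empty-vector cells and an intergenic amplicon indirectly supports hybrids. Support for this approach is still limited, so present your DRIP beside it.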